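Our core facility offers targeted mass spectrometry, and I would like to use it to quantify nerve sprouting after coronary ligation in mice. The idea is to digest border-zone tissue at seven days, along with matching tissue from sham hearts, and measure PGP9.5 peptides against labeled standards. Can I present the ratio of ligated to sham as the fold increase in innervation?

No. A digest pools every cell, however precisely you measure it. Cardiomyocytes produce most PGP9.5 (UCHL1) in uninjured mouse myocardium and drive its increase after infarction, so your ratio can climb without any sprouting.

Save tissue from ligated and sham hearts, and co-stain sections for PGP9.5 and troponin T, keeping exposures identical and including an isotype control. For sprouting, a sensible first attempt is to measure tyrosine hydroxylase-positive fiber area outside myocytes, divided by myocardial area, in matched regions. Present the peptides as total UCHL1, and assess sympathetic sprouting from those fibers.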